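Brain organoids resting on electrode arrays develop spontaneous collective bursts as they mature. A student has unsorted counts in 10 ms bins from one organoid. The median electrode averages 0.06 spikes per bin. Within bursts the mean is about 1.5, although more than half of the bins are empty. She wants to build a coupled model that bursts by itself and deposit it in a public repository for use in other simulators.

The telling detail is the number of empty bins inside bursts. Poisson counts averaging 1.5 would be zero only about 22% of the time.

**Question 1. How should she build a model that captures this?**

She should fit a coupled GLM with negative-binomial counts, fixing the shape r near the boundary between quiet and bursting means. Five times the median electrode's mean gives r = 0.3, which implies about 58% zeros at a mean of 1.5.

For the mean, she should use λ = λmax/(1 + exp(−H))^γ and fit both λmax and γ, since exponential rates seldom yield bursts. H adds the bias and filtered spikes and subtracts adaptation. Adaptation replaces self-history filters and follows c ← c(1 − dt/τ) + S·dt/τ for count S, with about five fitted timescales and gains common to all electrodes.

She must then simulate freely and check durations, sizes, intervals and recruitment order, because good one-step predictions do not show that a model can burst.

**Question 2. A user switches to Poisson, expecting less noise to trigger fewer bursts. Is that right?**

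It depends on whether he refits. If he keeps her parameters, he should expect frequent bursts that last longer. The added variance, λ²/r, is concentrated within bursts, where saturation mutes large counts and repeated zeros can break the feedback. He has apparently removed a way of finishing bursts while barely touching their onset. If he refits under a Poisson likelihood, he should expect very sparse bursting, since the new couplings seem unable to maintain high activity.

**Question 3. What must her deposit contain?**

It must specify the sampling rule alongside the weights: take an independent g from Gamma(shape 0.3, scale 1/0.3) for each electrode and bin, then draw Poisson(gλ). For users who cannot do that, she should run both samplers and report the differences. The effect's size is unknown, and it has not been established in organoids.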